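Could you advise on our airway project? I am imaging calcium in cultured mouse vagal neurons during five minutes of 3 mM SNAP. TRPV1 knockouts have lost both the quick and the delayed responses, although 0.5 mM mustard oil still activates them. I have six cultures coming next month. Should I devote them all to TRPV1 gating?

TRPV1 deletion can also remove TRPA1's SNAP response while leaving strong mustard oil effective. First give wildtype cells 1 µM BCTC (TRPV1) or 100 µM AP-18 (TRPA1), three minutes ahead. Delayed responses that largely survive BCTC but yield to AP-18 implicate TRPA1. Then attempt knockout rescue with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS, using double knockouts for background. Treat this as a pilot, scoring amplitudes and counts. Evidence is limited, labs vary, and the collapse does not extend to weak agonists like lidocaine or hemin.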